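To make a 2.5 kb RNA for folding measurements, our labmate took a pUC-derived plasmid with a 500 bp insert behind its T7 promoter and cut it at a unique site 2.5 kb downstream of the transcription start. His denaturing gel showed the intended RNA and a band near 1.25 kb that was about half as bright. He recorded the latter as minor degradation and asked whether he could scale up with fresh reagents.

Calling this minor degradation understates the amount and probably mistakes the cause. Stain follows mass, so divide each intensity by length to get S for the short band and F for the long one. The short fraction, S/(S + F), is about half of his molecules.

His transcript includes 2 kb of backbone, and a pUC origin can stop about that share of T7 polymerases without any annotated terminator. Fresh reagents or longer digestion would leave that sequence in place.

He should measure from the transcription start to the origin's near edge, following transcription, and see whether 1.25 kb lands within the origin. If so, he should add enough insert to fit all 2.5 kb ahead of it and cut there. An origin-free PCR template would also serve. Either must contain just one T7 promoter.

The stop has been characterized in few constructs, and replacement DNA can bring its own stops, so he should check a small, DNase-treated reaction on a denaturing gel before scaling up.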